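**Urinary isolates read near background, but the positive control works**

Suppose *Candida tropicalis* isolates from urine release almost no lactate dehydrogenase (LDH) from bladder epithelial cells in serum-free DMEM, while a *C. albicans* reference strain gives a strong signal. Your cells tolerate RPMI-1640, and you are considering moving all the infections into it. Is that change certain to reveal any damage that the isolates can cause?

No. Staying with DMEM unchecked risks calling damaging isolates harmless, but RPMI is only the first thing to try. Vaginal *C. albicans* isolates can filament poorly in shaken, serum-free DMEM and mostly filament in buffered RPMI. Even for them, better damage detection is unproven, and your species may differ.

Run four to six isolates and the reference in both media, omitting serum and phenol red, at one yeast per 100 cells and a higher dose. Read 24-hour LDH against each medium's uninfected and lysed wells. Switch if only RPMI reveals damage. If neither does, extend the infection or try another medium.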